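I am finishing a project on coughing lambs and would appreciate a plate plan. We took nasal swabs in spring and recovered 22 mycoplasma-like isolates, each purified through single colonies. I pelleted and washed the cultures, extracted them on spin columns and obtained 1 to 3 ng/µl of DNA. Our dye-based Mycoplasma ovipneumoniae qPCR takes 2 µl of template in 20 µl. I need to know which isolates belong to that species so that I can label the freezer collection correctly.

Run the extracts neat, following your usual protocol. The time to add a 1:10 well for every sample is when DNA comes directly from a respiratory swab. Such extracts derive from mucus, debris and host cells, and can inhibit qPCR enough to hide most positives despite column purification. Your DNA comes from purified, washed cultures, so that material was left behind long before extraction.

1. Use 2 µl of each eluate per 20 µl reaction. This supplies only 2 to 6 ng of DNA, far below the roughly 200 ng that serves as an informal warning for swab extracts. Any true M. ovipneumoniae isolate will provide abundant target.

2. Set up duplicate wells, with known M. ovipneumoniae DNA as the positive control, a no-template control and your extraction blank. Include DNA from a related mycoplasma if you have some, because distinguishing species is the purpose of this plate.

3. Use the established cycling conditions and finish with a melt curve. Accept the run if the positive control falls in its usual range and the negative controls show no specific product.

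4. Call an isolate positive when both wells amplify early and the melt peak matches the positive control. Check the baseline setting, since very early curves can confuse the automatic analysis.

5. Investigate late signals before labelling anything. A pure culture should give a strong result, so a weak one suggests carryover, a mixed culture or cross-reaction. Repeat the test from a fresh extraction.

6. Sequence a 16S or rpoB product from ambiguous isolates, from negatives you want to name and from a few positives. Do not assign species from a 16S band alone, because related mycoplasmas can produce one.

You can then label the collection from these results. A parallel set of dilutions would double your wells without addressing any likely problem.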